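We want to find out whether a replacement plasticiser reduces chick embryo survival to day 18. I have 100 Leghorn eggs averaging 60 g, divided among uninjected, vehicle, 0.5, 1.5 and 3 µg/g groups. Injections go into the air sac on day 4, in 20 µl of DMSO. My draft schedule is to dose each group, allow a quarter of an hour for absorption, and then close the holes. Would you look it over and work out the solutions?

Remove the absorption period. Eggs left blunt end up after DMSO dosing reportedly suffer more deaths within even a short wait of a few minutes. The suspected cause is concentrated solvent reaching the embryo, which floats directly below the air sac until the egg is tipped over. Neither the mechanism nor the size of the effect is confirmed.

Concentration equals dose times egg mass divided by volume, so prepare 1.5, 4.5 and 9 µg/µl. Have these and hot paraffin at hand, assign candled eggs randomly, and rotate through the groups.

Treat each egg as a complete job. Disinfect, drill, dispense without piercing the inner membrane, seal, and turn it horizontal within seconds. Paperwork and the next egg both wait until it is lying down. Incubate the eggs on their sides at 37.5°C and 60% humidity, turning every six hours.

Rehearse with vehicle and uninjected eggs, looking for vehicle losses of roughly a tenth or less. Should the plasticiser appear harmless, measure it in tissue at each dose before concluding that, since it may not have crossed the membrane.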